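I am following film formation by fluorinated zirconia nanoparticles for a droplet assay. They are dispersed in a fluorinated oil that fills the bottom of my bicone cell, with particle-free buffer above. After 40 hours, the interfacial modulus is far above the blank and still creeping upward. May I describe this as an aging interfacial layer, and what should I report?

Interfacial torque includes any sediment lying on the boundary, so the direction of settling matters. False films arise when dense particles fall from an upper oil, such as octanol that is taking up water. Your zirconia is below the interface and sinks away from it, so settling tests against water content are unnecessary.

Go ahead with the aging interpretation. Correct for bulk drag, confirm that the strain is in the linear range, and repeat with fresh samples. Plot both moduli against interface age, and state that no plateau was reached within 40 hours.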